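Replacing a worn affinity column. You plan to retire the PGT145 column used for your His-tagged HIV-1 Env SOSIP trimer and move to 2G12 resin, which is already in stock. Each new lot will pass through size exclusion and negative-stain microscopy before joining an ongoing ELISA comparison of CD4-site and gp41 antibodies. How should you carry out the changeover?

Finish the current comparison on PGT145-purified material. The column antibody can shift binding at epitopes far from its own, even when every lot looks fully native by microscopy.

Split a small harvest between the two resins, with identical elution and size exclusion. Titrate your CD4-site and gp41 antibodies, plus PGT145 and 2G12, in a replicated tag-capture ELISA at equal loading, assuming no direction of change. Confirm differences with a second harvest and surface plasmon resonance. If binding matches, choose on yield and cost. Otherwise, use the resin that best preserves your epitopes.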